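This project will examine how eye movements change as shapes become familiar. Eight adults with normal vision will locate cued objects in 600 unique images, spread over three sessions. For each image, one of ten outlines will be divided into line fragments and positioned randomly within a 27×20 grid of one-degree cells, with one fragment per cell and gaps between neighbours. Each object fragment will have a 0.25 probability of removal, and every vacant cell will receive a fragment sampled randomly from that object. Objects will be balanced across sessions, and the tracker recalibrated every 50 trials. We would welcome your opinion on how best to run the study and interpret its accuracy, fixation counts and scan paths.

The first consideration is whether a target could be found without using its shape. One fragment per cell keeps density uniform, and drawing distractors from the same object approximately matches local orientation and curvature. What distinguishes the target is therefore mainly the arrangement of its fragments. Alignment between neighbours could attract gaze even to an unfamiliar outline, but gaps and replacement of a quarter of the fragments leave short runs, so immediate pop-out is unlikely.

Random removal also makes difficulty uneven. For an illustrative outline of 40 fragments, about 30 survive, with a standard deviation near three. This will affect individual trials, but it should average out over 200 trials per session and cannot create a steady learning trend. Saving each image's surviving fragments allows it to be modelled.

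The more consequential issue for interpretation is that shape familiarity and general task practice increase together. With 60 searches per outline, both are likely to contribute. This leaves the measured improvement valid, but attributing it specifically to familiarity requires a closing block that mixes trained outlines with comparable new ones, ideally counterbalanced across participants.

The study can otherwise run as planned, with a stable head position, a central fixation and drift check before each trial, and a keypress to end the search. Hits should be defined by gaze within a preset object region, since tracker error of roughly half a degree makes assignment to single cells unreliable. The likeliest result is fewer fixations and shorter scan paths with stable or rising accuracy, which would indicate more efficient search. Paths shorten automatically as fixations fall, so this alone would not show better choice of where to look. Separating fixations before first reaching the target from those spent confirming it, and measuring the distance from which the eyes jump to it, will show where the saving arises.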